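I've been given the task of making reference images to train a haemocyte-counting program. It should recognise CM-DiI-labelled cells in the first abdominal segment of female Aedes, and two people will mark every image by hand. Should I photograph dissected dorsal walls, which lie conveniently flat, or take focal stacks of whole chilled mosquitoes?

The flat option means breaking tissue right beside what I want marked. When broken tissue acquires the target's label, it conceals real objects from every observer alike, so agreement between observers won't expose the error.

Here the dissection would break flight muscle. Both annotators would miss the same haemocytes, and a program that matched their low counts would appear accurate.

I'll take the stacks. CM-DiI enters disrupted flight muscle fibres, whose fluorescence covers up cells in this segment, and leaving the mosquito whole reveals more of them. I'll inject away from the imaging area, include 0.75 mM Hoechst to help confirm nuclei, and label for 20 minutes at 27°C. Then I'll position each chilled female with her back to the objective and her thorax unsquashed, and promptly step the focus down through the cuticle.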